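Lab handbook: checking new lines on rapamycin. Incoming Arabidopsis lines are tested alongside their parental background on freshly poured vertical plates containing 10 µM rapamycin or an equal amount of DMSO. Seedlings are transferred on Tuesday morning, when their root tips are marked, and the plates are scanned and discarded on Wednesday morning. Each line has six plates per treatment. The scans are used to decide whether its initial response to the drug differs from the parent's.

Use the total growth between transfer and scanning as your measurement. Totals understate rapamycin's effect when an assay runs on for days after inhibition has faded, which can happen after one or two days on agar. This assay ends at 24 hours, so it contains no long stretch of recovered growth to dilute the response.

1. Trace each root from the mark to the tip at high magnification. One day's growth is short, so small tracing errors matter.
2. Record which plate each root came from, because neighbours on a plate are not independent replicates.
3. Calculate percentage inhibition as 100 × (1 − mean treated growth / mean DMSO growth). Use each line's own control, so that a naturally slow line is not mistaken for a sensitive one.
4. Model log growth with line, treatment and their interaction, plus a random plate term. The interaction tests whether the drug slows the new line and its parent by different proportions.
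5. Report the estimate and its confidence interval as inhibition over the first day, since that is the period the scans cover.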